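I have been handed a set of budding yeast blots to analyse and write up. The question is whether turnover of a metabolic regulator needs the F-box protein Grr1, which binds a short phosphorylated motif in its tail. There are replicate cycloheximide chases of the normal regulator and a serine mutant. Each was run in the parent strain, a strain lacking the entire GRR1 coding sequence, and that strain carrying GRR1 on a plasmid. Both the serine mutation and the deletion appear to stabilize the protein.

The deletion here removes the whole receptor gene, so no piece of Grr1 remains to sit on the motif.

I would hesitate if someone had overexpressed Grr1 without its F-box. Such a fragment covers the very site that the serine mutation destroys, and both could then act by excluding some other binder. I could claim only motif dependence. In these strains, though, the normal regulator keeps an intact, uncovered site while the endogenous receptor is gone. The two perturbations ask different questions, and I can do the standard chase analysis with what I have.

First, I will choose unsaturated exposures, subtract background and divide each band by its loading control.

Second, I will express each time point relative to time zero for that same strain and construct. Starting abundance may differ between strains, and I want the rate of loss.

Third, I will plot the natural logarithm of the remaining fraction against time. Where that is roughly straight, the negative of the slope gives k, and the half-life is ln(2)/k. If a band hardly fades, I will just say that its half-life exceeds the chase.

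Fourth, I will compare rates across independent cultures. If the normal regulator decays as slowly as the mutant in the deletion strain, and the plasmid restores fast decay, I will write that motif-dependent turnover requires Grr1 in this background. Any slow loss shared with the mutant is motif-independent. If the normal form still disappears faster without Grr1, I will report that the motif has an additional role.

The warning about receptor fragments comes from limited work in human cells, where labs' findings conflict, so I would check it directly if I ever used one. It gives me no reason to request more strains today.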